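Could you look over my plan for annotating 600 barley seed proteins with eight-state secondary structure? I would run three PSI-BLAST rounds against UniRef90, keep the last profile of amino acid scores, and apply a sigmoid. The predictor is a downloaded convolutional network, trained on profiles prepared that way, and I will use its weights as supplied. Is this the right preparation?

Yes. The choice of profile is open when you train a model. In the eight-state predictor SecNet, stacking rounds 1 and 2 beats round 3 by nearly two percentage points, and skipping the sigmoid gains about half a point. Labs get differing results, so people training networks should compare recipes on their own validation proteins.

Your weights, however, are already fitted to sigmoid scores from round 3, and inputs must match training. Run the three rounds, apply the sigmoid and annotate your barley proteins.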